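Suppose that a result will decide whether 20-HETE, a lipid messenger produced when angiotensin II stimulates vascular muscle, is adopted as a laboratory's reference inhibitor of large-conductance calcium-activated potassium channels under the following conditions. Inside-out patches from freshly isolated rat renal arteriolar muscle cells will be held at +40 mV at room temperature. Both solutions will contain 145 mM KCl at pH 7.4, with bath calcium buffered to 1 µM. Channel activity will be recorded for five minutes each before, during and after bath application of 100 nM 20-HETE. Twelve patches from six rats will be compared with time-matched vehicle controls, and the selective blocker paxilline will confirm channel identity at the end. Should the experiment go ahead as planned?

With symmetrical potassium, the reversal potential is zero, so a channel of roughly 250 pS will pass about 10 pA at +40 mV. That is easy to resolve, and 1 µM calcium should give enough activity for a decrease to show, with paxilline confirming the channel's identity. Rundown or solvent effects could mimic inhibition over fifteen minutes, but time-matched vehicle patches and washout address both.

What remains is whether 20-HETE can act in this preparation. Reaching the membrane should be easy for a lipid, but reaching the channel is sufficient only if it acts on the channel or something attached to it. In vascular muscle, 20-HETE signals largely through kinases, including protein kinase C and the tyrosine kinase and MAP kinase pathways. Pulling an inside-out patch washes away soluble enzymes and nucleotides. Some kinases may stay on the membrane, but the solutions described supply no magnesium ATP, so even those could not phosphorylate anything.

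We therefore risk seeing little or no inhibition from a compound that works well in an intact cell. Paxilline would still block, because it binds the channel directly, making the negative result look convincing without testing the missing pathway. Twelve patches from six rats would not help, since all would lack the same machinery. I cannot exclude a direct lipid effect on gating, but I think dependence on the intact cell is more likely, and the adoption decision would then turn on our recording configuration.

Would that be a fault, though? The laboratory wants a reference inhibitor for exactly this configuration. If 20-HETE needs machinery that an excised patch lacks, it cannot do that job, and rejecting it would be the right decision. Its behaviour in intact cells is a separate question.

Could a real inhibition be hidden instead? Angiotensin II raises cytosolic calcium, which opens these channels and could offset an inhibitory messenger in a whole cell. Here we apply the lipid itself to a detached patch whose inner face sees calcium buffered at 1 µM. With voltage also fixed, the channels have a steady stimulus to open, and no cellular calcium rise can oppose a fall in activity.

We should go ahead as planned. The vehicle patches and washout already cover drift, and twelve patches from six rats should reveal an effect large and consistent enough for a reference compound. I remain unsure how strongly 20-HETE will inhibit, but I am confident that this design tests its suitability under the stated conditions.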